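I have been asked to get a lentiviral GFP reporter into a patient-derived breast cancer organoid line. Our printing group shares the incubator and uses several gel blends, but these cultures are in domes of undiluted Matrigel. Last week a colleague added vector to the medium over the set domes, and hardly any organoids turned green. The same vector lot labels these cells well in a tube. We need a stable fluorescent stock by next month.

I will take the organoids out of the gel and transduce them in suspension. The vector already works on these cells, so poor access is the natural reading of the failed attempt.

Before accepting that, I should ask which gel it was. Expecting a barrier can be badly wrong when Matrigel has been mixed 1:1 with 0.5 wt% alginate microgels, because that composite lets vector reach most breast cancer organoids even after setting. Our domes are undiluted Matrigel, though, and set Matrigel allows almost no transduction. The ordinary explanation holds.

Nothing about this job requires the organoids to stay in place, so I have no reason to change matrices. I will release them in cold medium, break them into small fragments, and incubate them with vector at the dose that worked in the tube. Then I will wash them, select the labeled cells, and embed those in Matrigel as usual. A vector-free sample will show me the background fluorescence. Selection also gives me the uniform labeling that a stock needs.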